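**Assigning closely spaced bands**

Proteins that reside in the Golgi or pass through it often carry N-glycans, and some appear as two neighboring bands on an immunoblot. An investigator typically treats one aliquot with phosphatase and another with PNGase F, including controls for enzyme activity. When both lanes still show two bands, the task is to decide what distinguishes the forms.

Apply phosphatase to denatured, PNGase F-treated protein, and run it beside an identically handled aliquot given PNGase F alone. Some doublets withstand each enzyme separately yet merge with both, possibly because glycans conceal the shift or the phosphate is inaccessible. An activity control excludes neither explanation. Merging points to phosphorylation if the combined signal is retained and phosphatase inhibitors prevent it. Evidence for this behavior is limited and its frequency is unknown, so test each protein directly. Until then, report the contribution of phosphorylation as unresolved.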